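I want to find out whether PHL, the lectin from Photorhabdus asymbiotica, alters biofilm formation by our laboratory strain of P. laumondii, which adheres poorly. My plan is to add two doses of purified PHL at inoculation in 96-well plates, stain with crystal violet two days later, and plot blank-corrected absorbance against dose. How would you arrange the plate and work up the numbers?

Make that blank correction conditional on what the plate shows. The related PLL lectins leave more stain in sterile medium than in cultures of P. laumondii TT01, possibly through non-specific binding of dye to the plastic. Such a blank cannot represent the background in the culture, and subtracting it gives less than no biofilm. That is reason enough to check PHL.

For each dose, prepare culture with PHL, culture with an equal volume of buffer, sterile medium with PHL, and sterile medium with buffer. Give each group at least three wells on one plate, and incubate, rinse and stain them alike.

Then put each uncorrected sterile reading next to that of its culture. If either sterile group is clearly higher, abandon the subtraction. Rounding negative results up to zero would only hide the fault. A serviceable alternative is to test the raw PHL cultures against the raw buffer cultures, describing a null result as no detectable change in staining.

In that event, make your figure raw absorbance against PHL dose, with the sterile wells drawn as their own series.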